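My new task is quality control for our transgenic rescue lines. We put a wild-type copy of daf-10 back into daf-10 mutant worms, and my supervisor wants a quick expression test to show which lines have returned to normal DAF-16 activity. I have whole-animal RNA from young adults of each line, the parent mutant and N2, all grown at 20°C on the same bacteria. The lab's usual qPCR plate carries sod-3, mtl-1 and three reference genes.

The DAF-16-like signature of young daf-10 adults consists mainly of repressed genes going down. With sod-3 and mtl-1 already near normal, even a failed rescue would pass our usual plate. I will add dod-24, dod-17 and C32H11.4, average their −ΔΔCt values apart from the induced pair, and look for recovery toward N2. Support comes mostly from one allele, so I must first confirm the drop in our parent mutant. These genes also answer to DAF-12, so before calling this a DAF-16 readout I will test whether the drop shrinks in daf-16 and daf-12 null backgrounds.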